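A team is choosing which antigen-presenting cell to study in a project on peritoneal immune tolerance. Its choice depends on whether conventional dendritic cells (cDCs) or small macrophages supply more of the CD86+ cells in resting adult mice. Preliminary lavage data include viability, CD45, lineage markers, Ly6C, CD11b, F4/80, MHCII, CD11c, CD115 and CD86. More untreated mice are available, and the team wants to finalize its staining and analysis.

Add intracellular RELMα to the panel, and use it to assign CD115+ CD11c+ cells before totaling CD86.

Question 1. Why could the existing panel lead to the wrong choice?

Answer. The F4/80-low MHCII+ double positives comprise monocyte-derived macrophages and apparent cDCs. A CD115-only rule credits all their CD86+ cells to macrophages. Every misplaced cell shifts the difference between lineages by two, which can reverse the ranking. CD64 and CD206 do not resolve the subset, whereas RELMα marks its CCR2-dependent members.

Question 2. How should the team obtain its totals?

Answer. Stain the surface markers cold, using CD3, CD19, Ly6G and Siglec-F for lineage exclusion. Fix, permeabilize and stain RELMα, taking its threshold from an identically processed fluorescence-minus-one control. Select live CD45+ lineage-negative singlets, and exclude F4/80-high macrophages and Ly6C+ MHCII− monocytes. Display the F4/80-low MHCII+ cells by CD115 and CD11c.

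Pool CD115− CD11c+ cells, including CD11b− ones, with RELMα− double positives as cDCs. Pool CD115+ CD11c− cells, regardless of RELMα, with RELMα+ double positives as macrophages. Count CD86+ events directly within each pool for each mouse, because the two lineages may express CD86 differently. Compare the paired totals.

Question 3. What must be checked before the team commits?

Answer. CD115+ CD11c− cells should show RELMα staining, while Ly6C+ monocytes and CD115− cDCs should show essentially none. Treat Ly6C+ cells among the RELMα− double positives as probably monocyte-derived. Report any CD115− CD11c− remainder, which may indicate CD115 loss or contamination. If RELMα separates poorly, give all CD86+ double positives to each lineage in turn. A ranking that flips is unresolved.

The split has limited support and does not guarantee pure cDCs. Revalidate it after any treatment, ideally through CCR2 or Flt3L dependence, because type 2 cytokines induce RELMα and inflammation recruits monocytes that lack it.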